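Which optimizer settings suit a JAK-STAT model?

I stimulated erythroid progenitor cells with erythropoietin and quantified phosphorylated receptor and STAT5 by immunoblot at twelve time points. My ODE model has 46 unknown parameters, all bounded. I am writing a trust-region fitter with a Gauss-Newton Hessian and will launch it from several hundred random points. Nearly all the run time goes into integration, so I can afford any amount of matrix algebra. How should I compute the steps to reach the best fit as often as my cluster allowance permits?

Blots like yours record a few noisy, scaled outputs of a much larger network, so many parameter combinations barely affect the data. Your Hessian is also only an approximation. Solving the full trust-region subproblem exactly looks like a free gain, but it usually gives fewer successful starts per gradient evaluation than solving it in the plane of the gradient and Newton direction. The likely reason is that the exact step follows Hessian errors more faithfully. That includes SR1's often unhelpful negative curvature, should you try that update.

With gradient g, approximate Hessian B and radius Δ, do this:

1. Let v contain each parameter's distance to the bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Compute −H⁺ĝ by SVD-based least squares. If H is indefinite beyond roundoff, use the eigenvector of its most negative eigenvalue instead.
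3. Orthonormalize that direction and ĝ into Q, keeping one column if they are parallel.
4. Minimize ĝᵀQq + ½qᵀQᵀHQq exactly over ‖q‖ ≤ Δ, and propose DQq.
5. If this crosses a bound, take whichever of the truncated, constrained gradient and reflected steps predicts the largest decrease, allowing repeated reflections. Reject any predicted increase.

Keep your bounds plausible, since loosening them tends to hurt. Also build a BFGS matrix alongside Gauss-Newton, and switch permanently after 50 consecutive iterations with an unchanged radius. That threshold is empirical, and the switch helps on average but sometimes loses.

Experience differs between labs, so pilot both solvers from identical starts. Count runs ending within two negative log-likelihood units of the best pooled fit, then divide by total gradient evaluations. Look at the count too, because early termination can flatter the ratio. Log unchanged radii and indefinite H, and adopt the exact solver if it clearly wins.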